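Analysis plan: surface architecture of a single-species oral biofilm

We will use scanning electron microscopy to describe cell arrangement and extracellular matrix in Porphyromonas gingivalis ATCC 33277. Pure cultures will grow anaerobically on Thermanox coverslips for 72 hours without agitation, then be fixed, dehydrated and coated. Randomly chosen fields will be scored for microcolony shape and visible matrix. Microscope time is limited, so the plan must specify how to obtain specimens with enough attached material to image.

In this system, seeding more cells can leave less biofilm to image, or none, although the density at which that begins is not established. We will therefore seed at a final A600 of 0.01, which yields clearly stainable biofilm by day three with three-quarters of the medium replaced daily.

Should any more heavily seeded batch look sparse, we will not assume underseeding. Replicate coverslips from one culture, at that density and at 0.01, will be handled identically and compared by crystal violet, subtracting a medium-only coverslip. If the heavier set stains clearly less, its replacements will be tried at 0.01.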